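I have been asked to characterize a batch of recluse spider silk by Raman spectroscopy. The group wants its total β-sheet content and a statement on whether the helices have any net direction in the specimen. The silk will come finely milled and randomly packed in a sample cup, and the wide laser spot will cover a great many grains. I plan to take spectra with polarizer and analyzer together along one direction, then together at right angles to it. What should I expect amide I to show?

The usual approach is to read an unpolarized amide I band as showing no net orientation, and its flaw is that particular tilts or opposing contributions can also give zero. That matters in intact recluse ribbons, where the helical component can be unpolarized while the bands at 1266 and 1416 cm⁻¹ are polarized along the fiber.

My specimen, though, is a randomly packed powder, and I will be sampling many grains at once. Whatever order survives inside a grain is averaged over all directions. I should expect matching amide I heights, and the ordinary interpretation will be correct.

First I will collect both polarization settings at several places in the cup, keeping the power low enough to avoid damage. I will correct for the instrument's polarization response and treat all baselines alike.

Next I will fit amide I with five Gaussian–Lorentzian peaks, including the helical one at 1658 cm⁻¹, and tie their positions, widths and shapes across the two settings. To test stability, I will refit 15 times, randomly moving starting positions and widths by up to ±5 cm⁻¹ and heights by up to 10%, with Lorentzian content anywhere from 0 to 100%. Agreement will tell me that the fit is repeatable, though it cannot verify my peak count or assignments.

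Then I will calculate P = (I₁ − I₂)/(I₁ + I₂) from each component's heights in the two settings. Helix, sheet and coil should all come out close to zero.

Finally, since the spectrum is already averaged over orientation, I can divide the area of the β-sheet components by the total amide I area for a usable estimate of sheet content.

Nobody is asking how the helices lay in the original ribbons, so amide I is enough. I will give the β-sheet estimate and, with P near zero, report no net helix orientation in the powder.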